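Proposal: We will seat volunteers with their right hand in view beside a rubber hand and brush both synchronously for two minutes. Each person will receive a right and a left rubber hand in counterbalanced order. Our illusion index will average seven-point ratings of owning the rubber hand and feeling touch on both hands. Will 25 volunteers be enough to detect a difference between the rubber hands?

Review: That depends on the index, which merges two experiences. When a manipulation moves only one ingredient of a total, the other adds noise without adding signal. Pharmacologists meet this when a drug releasing carbon monoxide works in mice without measurably raising the gas in tissue, probably because a large, variable natural pool hides the addition.

Your touch rating is likely to be that background. With the real hand visible, people can feel brushing on both hands about as strongly with a wrong-sided rubber hand as with a matching one, even though ownership drops. The evidence is limited, but averaging could cut your power from roughly 80% to 40%, leaving you to conclude that side is irrelevant.

Please make ownership alone the primary outcome, keep its wording neutral about side, and use a paired t-test. Report touch separately as a secondary outcome. For a standardised paired effect near 0.6, 25 volunteers is then a reasonable starting figure, which you should refine with pilot ownership ratings.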